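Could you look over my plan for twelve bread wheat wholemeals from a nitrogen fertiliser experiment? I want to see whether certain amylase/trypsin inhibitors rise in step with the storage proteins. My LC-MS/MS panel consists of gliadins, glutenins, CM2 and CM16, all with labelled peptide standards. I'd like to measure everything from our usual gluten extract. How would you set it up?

Your usual hot propanol extract suits this panel. The concern arises with inhibitor totals, or with 0.19, 0.53 and WASI especially, which read lower in some wheat flours after propanol extraction and acetone precipitation than after mild ammonium bicarbonate extraction. Your only inhibitors are CM2 and CM16, which read about the same either way, and bicarbonate would leave most of your gluten behind. Findings vary among labs, so confirm the agreement on one flour, in triplicate, during ordinary assay validation.

Give 50 mg of flour two 30-minute extractions at 60°C, each in 1 mL of 50% 1-propanol in 0.5 M Tris-HCl (pH 8.8) containing 1% DTT. Clear each at 3,750 × g for 25 minutes, combine them and adjust to 2 mL. Add 6 mL of ice-cold acetone to 1.5 mL and leave it at −20°C overnight. Digest the pellet and quantify as usual, dividing by 0.75 for the portion taken before converting to a per-gram figure.

Go ahead with propanol for all twelve flours.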